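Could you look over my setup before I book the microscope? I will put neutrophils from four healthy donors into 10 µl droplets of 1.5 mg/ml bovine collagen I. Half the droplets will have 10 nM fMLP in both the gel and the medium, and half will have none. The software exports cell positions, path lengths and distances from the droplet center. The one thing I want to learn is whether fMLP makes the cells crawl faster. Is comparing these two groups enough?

Yes, those two groups answer your question.

This assay needs more care when it is used to measure direction. Human neutrophils edge outward even with equal attractant in gel and medium, so subtracting that condition from a gradient response can obscure weak chemotaxis. It is still unclear whether they are following a gradient formed by adsorption to collagen or drifting without one. You are asking only about speed, and your comparison holds in either case.

1. Split each donor's cells between the two conditions, so that differences between people do not get mistaken for an effect of fMLP.

2. Mix fMLP to 10 nM into one portion of collagen and cells, and add matching vehicle to the other. Cast several droplets of each and let them gel for 25 minutes.

3. Cover the fMLP droplets with medium containing 10 nM fMLP, and the others with vehicle medium. Stagger the additions if necessary so that every droplet is filmed on the same schedule.

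4. Begin tracking immediately and continue for 20 minutes. Keep the temperature, frame interval and analysis window identical. The interval particularly matters, because sparser frames miss turns and lower the apparent speed.

5. Calculate each cell's speed as path length divided by time tracked. Apply the same inclusion rules to both groups, and keep live cells that hardly move, since most unstimulated cells will look like that.

6. Average within each droplet, then within each donor and condition. Subtract the attractant-free mean from the fMLP mean for each donor, and report the four paired differences with their mean and confidence interval.

You do not need gradient or reversed droplets, and a slight outward trend in the fMLP tracks calls for no correction. Book the microscope and run the comparison as planned.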